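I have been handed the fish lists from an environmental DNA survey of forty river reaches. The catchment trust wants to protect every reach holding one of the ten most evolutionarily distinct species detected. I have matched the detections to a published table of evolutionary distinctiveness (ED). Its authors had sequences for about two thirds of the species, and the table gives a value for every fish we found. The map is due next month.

Sorting the matched scores is the natural first move, but unsequenced fish may carry imputed values that would misdirect protection. Genus means can run roughly 40% high, and sharing relatives' ED about as far low. I'll flag those rows, constrain missing species to their genera or families in a dated whole-clade phylogeny, and sample complete trees. ED is the root-to-tip sum of each branch's length divided by its descendant species count. I'll rank the medians, then filter to our detections. Evidence on these biases is mixed, so I'll check old against new scores by method.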